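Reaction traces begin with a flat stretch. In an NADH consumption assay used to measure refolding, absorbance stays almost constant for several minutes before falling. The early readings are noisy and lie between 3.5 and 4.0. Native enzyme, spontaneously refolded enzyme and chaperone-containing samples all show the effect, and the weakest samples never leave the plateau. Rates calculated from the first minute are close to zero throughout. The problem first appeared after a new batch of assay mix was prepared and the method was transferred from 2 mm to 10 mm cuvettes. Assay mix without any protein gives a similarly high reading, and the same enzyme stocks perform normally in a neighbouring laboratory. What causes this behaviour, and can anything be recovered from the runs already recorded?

The starting absorbance is beyond the spectrophotometer's useful range. At 3.5 to 4.0, almost no light passes through the sample, so stray light and noise dominate the reading. NADH is being consumed from the start, but the trace only falls once enough has gone to bring it into range. The weakest samples never get that far.

Moving from 2 mm to 10 mm cuvettes multiplied the absorbance by five, which could explain everything. At 340 nm, 1 mM NADH gives about 1.24 in the old cells and 6.2 in the new ones. The new mix may also contain too much NADH. To check, dilute it tenfold, read it against buffer in a 10 mm cell, multiply by ten and divide by 6.22 to get the millimolar concentration. If that exceeds the recipe, check the NADH stock, then the other components for absorbance.

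For the next run, use 0.15 to 0.2 mM NADH, giving a starting absorbance of about 0.9 to 1.25. Remake the mix, since diluting it would also lower the substrates and any coupling enzymes. If the assay needs more NADH, return to the 2 mm cells. Confirm that native enzyme gives a prompt, linear decline and that doubling the enzyme doubles the rate.

Some existing runs may be partly recoverable. Discard all first-minute rates, then look for a straight stretch within the instrument's linear range, usually below about 2, before NADH runs out. Compare its slope with the native control over the same absorbance interval, so that substrate use and product accumulation match. Treat these yields as estimates, because enzyme may have continued refolding in the cuvette, particularly in slower samples.

Traces that never leave the plateau contain no usable rate and should be recorded as unmeasured, not zero. Repeat those, along with any comparison intended for publication.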